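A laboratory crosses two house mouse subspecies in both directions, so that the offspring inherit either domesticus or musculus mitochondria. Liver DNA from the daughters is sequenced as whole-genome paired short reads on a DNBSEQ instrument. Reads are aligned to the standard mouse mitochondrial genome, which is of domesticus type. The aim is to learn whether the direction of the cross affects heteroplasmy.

Question 1. Which daughters might score higher even if cross direction has no effect?

Those with musculus mothers might, because their mitochondria lie farther from the reference. That distance can generate apparent heteroplasmy despite high depth, mapping quality above 30 and a 15% threshold. Balanced breeding does not help, since the mismatch follows the mother.

Question 2. What must happen before the crosses are compared?

Every daughter must be remapped to her maternal lineage's reference. Verify lineages with a coding-region tree, obtain a complete, reliable sequence near the root of each, and realign with the same parameters. Only these matched alignments should be used to count sites, reject samples or test cross direction.

Question 3. How can the laboratory tell whether the reference mattered?

It should map both groups to both references separately and compare mixed and missing counts within groups by a rank test. Worse results on the opposite reference in both groups support an artifact. Evidence across instruments is thin, so this check is needed, and it does not validate the remaining calls.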